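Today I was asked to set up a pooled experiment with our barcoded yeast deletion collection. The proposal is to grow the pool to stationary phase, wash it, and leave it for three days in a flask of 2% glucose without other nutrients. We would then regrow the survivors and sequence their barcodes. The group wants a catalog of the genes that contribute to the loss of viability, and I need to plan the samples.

I'll first find the lowest glucose dose that kills fully, then run replicate pools there and at 2% (110 mM). The higher dose can erase a roughly thousandfold survival advantage, and deeper sequencing cannot recover enrichment that never happened.

That means plating wild type after exposure to 0, 2, 4, 6, 8, 10, 20 and 110 mM, matching the pool's age, density, temperature and timing. I expect a plateau near 10 mM, but that figure comes from just one background. I'll check that the plateau lies above my detection limit and that glucose remains in the low-dose flasks.

With perhaps four logs of killing, I need large pools to keep strains represented. I'll regrow starting and final samples identically. Each strain's survival is approximately the pool's CFU survival multiplied by its final barcode frequency over its initial frequency. Protection is log10(strain survival / neutral reference survival), which I'll compare between doses with confidence intervals.

Hits will get individual plating tests, and those confined to low glucose will enter the catalog as dose-dependent.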